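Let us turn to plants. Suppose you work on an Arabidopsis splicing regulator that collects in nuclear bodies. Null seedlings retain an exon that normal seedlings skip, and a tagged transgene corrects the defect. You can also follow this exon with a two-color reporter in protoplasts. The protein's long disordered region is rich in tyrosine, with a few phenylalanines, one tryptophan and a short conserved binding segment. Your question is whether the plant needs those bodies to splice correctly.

The usual approach is to replace all the aromatics except those in the conserved segment, and its flaw is that it also removes any other jobs they do. That tilts you toward declaring the bodies essential. Consider human TDP43. Keeping its conserved helix is not enough to preserve splicing, because two neighboring tryptophans support exon skipping, though condensation survives their loss. Convert only the phenylalanines to serine, and condensation stops while most splicing activity remains. That evidence comes from one cultured cell line, so you must establish the dispensable residue type afresh in your plant.

First, and most importantly, count each aromatic type outside the binding segment and change only the commonest to serine. Here that means tyrosine. Add further substitutions only if the protein still condenses.

Second, make separate phenylalanine and tryptophan mutants. If either forms bodies but splices poorly, you have probably found residues with a second job.

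Third, image the variants over the same range of nuclear concentrations. If the bodies are too small to score, swap the RNA-binding domains for a fluorescent protein for screening.

Fourth, test purified full-length protein with and without RNA, at concentrations spanning the physiological level.

Fifth, measure function in null protoplasts. For every cell, divide the skipping-dependent color by the constitutive color, then plot that against tagged protein abundance. Run wild type, a disordered-region deletion and an RNA-binding deletion alongside, so you can judge a partial defect.

Sixth, examine native transcripts in stable plants with near-normal expression. A reporter can make a mutant look much worse than its natural targets do.

A single variant that splices without condensing argues against a requirement, although assemblies too small to see remain possible. A variant that loses both properties cannot settle the matter.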